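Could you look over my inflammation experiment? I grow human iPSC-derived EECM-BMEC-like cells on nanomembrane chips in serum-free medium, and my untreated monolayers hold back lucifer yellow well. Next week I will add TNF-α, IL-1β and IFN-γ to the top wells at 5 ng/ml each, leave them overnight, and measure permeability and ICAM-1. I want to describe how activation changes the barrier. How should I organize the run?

A quick run at that dose would probably report missing cells as inflammatory leak. In these cultures, roughly 10 pg/ml of each cytokine activates, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml removes cells.

Begin with 0, 1, 10, 25, 50 and 100 pg/ml each, applied apically for 16 to 20 hours. Before adding dye or fixative, scan every membrane completely by phase contrast. Note whether any gaps exceed one cell in size.

Then collect lucifer yellow for an hour. Calculate Ps = Ct·V/(Ci·t·A) from collected concentration, collected volume, input concentration, time and membrane area, respectively. Apply 1/Pe = 1/Ps − 1/Pm, taking Pm from coated chips without cells. In units of 10⁻³ cm/min, controls should sit near 0.4, up to 0.6 is tight, and above 1.5 is disrupted, with leaky in between. Report unassayable chips too.

Normalize ICAM-1 to same-day controls and count nuclei. Choose a dose that raises ICAM-1 while preserving coverage, probably 10 pg/ml. That estimate rests on one line and platform, so let your pilot decide.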